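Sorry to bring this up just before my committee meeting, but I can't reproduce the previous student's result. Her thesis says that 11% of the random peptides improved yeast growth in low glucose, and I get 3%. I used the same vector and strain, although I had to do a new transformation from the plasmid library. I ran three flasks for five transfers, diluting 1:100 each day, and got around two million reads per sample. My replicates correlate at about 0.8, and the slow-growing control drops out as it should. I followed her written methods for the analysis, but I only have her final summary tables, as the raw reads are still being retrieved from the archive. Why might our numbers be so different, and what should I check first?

My best bet is a difference in how improved growth gets called. Your replicates and control suggest the experiment worked, and when many peptides sit near the cutoff, small changes can turn 11% into 3%. Written methods often omit the read filter, the denominator or the reference for zero. Scoring against the library average, for example, can give many more winners than scoring against empty vector.

Start with her summary tables. Check that your calling rule recovers her 11%, then plot her scores against yours for shared peptides. Good correlation with an offset points to normalisation. A different slope suggests different selection strength or generation counts, so compare glucose concentration and transfer timing. Similar effects with fewer significant calls point to statistical power.

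If her tables include sequences, also cluster both datasets by similarity. Mutation or library construction can turn one clone into many near-identical peptides, so a large winning family could inflate her rate, or a losing one deflate yours. If you find families, recalculate both rates counting each once, using its most precisely measured member.

If agreement is poor, consider the new transformation. Check your transformant count and how many of her hits are present in your starting sample. Her hits could also include hitchhikers on adaptive host mutations, which would not recur in new transformants. The raw reads will let you run both datasets through one pipeline. If that does not settle it, retest about ten disputed peptides in fresh transformants against empty vector.

For the committee, bring the scatter plot and say that your screen passes its controls, gives 3%, and is being compared with hers under matched criteria.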